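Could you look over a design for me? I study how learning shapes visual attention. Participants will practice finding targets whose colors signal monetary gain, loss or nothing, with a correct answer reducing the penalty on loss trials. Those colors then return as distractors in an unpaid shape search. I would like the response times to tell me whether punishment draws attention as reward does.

Letting correct answers shrink the penalty is customary, but it rewards attention to the loss color. Expected earnings for a hit minus those for a miss are positive for both of your valued colors, so similar capture would be ambiguous.

The essential change is to attach the penalty to success. Pay zero for every wrong or late answer. For loss hits, subtract 10¢ with 80% probability and add 10¢ otherwise. Mirror this for gain hits, and leave neutral hits unpaid. Announce only that winning and losing are possible. Although ignoring loss targets would be optimal, expect only a modest accuracy drop, and verify that in a pilot.

To absorb that drop, track hits per color and always show the one that trails, settling ties randomly.

At test, establish gain capture, contrast gain with loss, and compute a Bayes factor for loss versus trained neutral.

Finally, ask what drove the payments. People who spot the loss color in order to skip it should be captured by it, so test whether mentioning color interacts with distractor condition. Finding neither loss capture nor an interaction makes that strategy less likely, though still possible.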